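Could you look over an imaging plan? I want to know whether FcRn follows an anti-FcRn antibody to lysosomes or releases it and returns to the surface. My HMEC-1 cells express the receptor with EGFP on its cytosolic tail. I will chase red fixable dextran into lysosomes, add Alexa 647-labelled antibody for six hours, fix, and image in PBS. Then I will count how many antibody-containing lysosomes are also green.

In these cells, FcRn-EGFP can be undetectable in dextran-marked lysosomes that hold the antibody, even after fixation and storage in neutral buffer. The same treatment gives visible GFP and antibody in LAMP-1 compartments of permeabilized cells, so your count could miss receptor delivery.

Add this preparation, with no-antibody and untransfected controls:

1. Fix for 15 minutes in 3.4% paraformaldehyde at room temperature.
2. Permeabilize for 20 minutes with 0.25 mg/mL saponin in neutral PBS, also at room temperature.
3. Apply 10 μg/mL anti-LAMP-1, then a fluorescent secondary in 0.25 mg/mL saponin.
4. Image in neutral buffer.

This works in practice, although saponin has not been shown to be the deciding factor. It may relieve quenching by leftover acid. Alternatively, LAMP-1 may simply include late endosomes where GFP is still undigested.

Score GFP in compartments positive for both antibody and LAMP-1, and call them "late endosomes/lysosomes", since the marker labels both. Base your delivery claim on that score, and do not count dark lysosomes as evidence of recycling.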